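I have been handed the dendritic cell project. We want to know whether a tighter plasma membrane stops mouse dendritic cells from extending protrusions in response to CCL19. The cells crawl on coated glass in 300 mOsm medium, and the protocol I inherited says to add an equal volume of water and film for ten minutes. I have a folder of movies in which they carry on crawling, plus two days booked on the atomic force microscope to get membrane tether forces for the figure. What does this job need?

Above all, I need to find a dilution that demonstrably raises tension. Cells can compensate for a moderate shock, so these movies may show cells whose tension never changed. Stimulated HL-60 cells can keep their tether force and polarity at half their normal osmolarity, yet tighten and depolarize at a quarter. That evidence is thin and labs disagree, so I must locate the threshold in my own cells.

1. I will pilot 150, 100 and 75 mOsm. The water needed is V(C₀/C − 1), where V is the starting volume, C₀ the starting osmolarity and C the target. For 1 mL, that means 1, 2 and 3 mL, each containing enough CCL19 to keep its concentration steady.
2. I will image first. Surviving leading edges will suggest that the cells are still buffering the shock.
3. I will pull tethers from the same cells before dilution and about five minutes afterward. A concanavalin A-coated cantilever touches the cell at 100 pN for 5–10 seconds, retracts 10 µm and holds. The step at breakage gives the static force F.
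4. I will discard traces with several steps, which mean several tethers, and tethers lasting over 15 seconds, since actin grows into them.
5. I will calculate apparent tension as T = F²/(8π²B), noting that a constant bending rigidity B of 2.7 × 10⁻¹⁹ J is an assumption.
6. I will adopt the mildest dose that reproducibly increases force within cells, then repeat the movies.

Loss of membrane WAVE2 and increased Akt S473 phosphorylation would be useful support, if those responses carry over to dendritic cells. Because heavy dilution has other effects, I also want to confirm any phenotype with a 40% radial stretch, against cells plated on a pre-stretched substrate. Until then, I cannot say that protrusion is insensitive to tension.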